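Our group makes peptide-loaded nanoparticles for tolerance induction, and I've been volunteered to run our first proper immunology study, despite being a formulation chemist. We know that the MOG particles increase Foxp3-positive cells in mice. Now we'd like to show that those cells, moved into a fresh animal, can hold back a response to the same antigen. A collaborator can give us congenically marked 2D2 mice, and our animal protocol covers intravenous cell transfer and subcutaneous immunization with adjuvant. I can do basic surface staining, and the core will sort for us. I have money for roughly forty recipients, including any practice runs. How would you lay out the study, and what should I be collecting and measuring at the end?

I'd transfer Tregs from particle-treated B6 mice alongside marked 2D2 responders, immunize, and ask whether the responders expand less. Use thirteen sex-matched B6 recipients to practise injections and check doses and timing, then run three groups of nine, which should reveal large effects:

- Responders alone establish the full response.
- Responders plus Tregs from MOG-particle donors test suppression.
- Responders plus equally many Tregs from irrelevant-peptide-particle donors show whether MOG matters.

Foxp3 staining requires fixation, so have the core sort live CD4-positive, CD25-high cells and check Foxp3 on an aliquot. Budget two or three donors per Treg recipient.

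Sort naive 2D2 cells (CD4-positive, CD62L-high, CD44-low, CD25-negative) and label with 5 µM CellTrace Violet. Inject about 200,000 intravenously with 500,000 to a million Tregs. Next day, give 100 µg MOG35-55 subcutaneously in complete Freund's adjuvant, if that's your approved adjuvant.

Collect draining nodes and spleen from three mice per group on days 3, 4 and 5, adjusted so that they span early division and arrival in the spleen in responder-only pilot mice. Tregs may hold divided responders in the node, so a single harvest can hide suppression. That's uncertain with adjuvant, but more responders in the node with fewer in the spleen would suggest it.

Stain for viability, CD4, the congenic marker and CD44, and add counting beads. Make responder counts across both sites and all days your primary endpoint, supported by dye dilution and, with the core's help, IFN-gamma and IL-17 staining after restimulation. Repeat the experiment when funds allow.

Give some pilot mice Tregs, because MOG-specific cells may be too rare in ordinary donors. If suppression is absent at both sites, try particle-treated 2D2 donors, marked differently from the responders.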